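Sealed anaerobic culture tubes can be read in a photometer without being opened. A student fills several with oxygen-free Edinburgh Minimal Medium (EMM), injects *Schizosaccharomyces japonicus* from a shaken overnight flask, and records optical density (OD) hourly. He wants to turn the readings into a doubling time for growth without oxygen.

Exponential growth gives OD(t) = OD(0) × exp(μt). Thus ln(OD) has slope μ, and doubling time is ln(2)/μ.

However, the injected cells bring sterols and unsaturated fatty acids made in air. With no new synthesis, each cell retains about 1/2ⁿ of that stock after n divisions. Early slopes therefore partly reflect inherited lipids. It follows that he should grow one anaerobic EMM tube to the end of exponential phase, transfer into a second without admitting air, and fit that second curve.

Dilution does not predict whether growth will continue. Hopanoids free this yeast from needing added sterols, and near-aerobic rates are possible in EMM at 37 °C, but findings in EMM conflict across laboratories for undetermined reasons. He must pilot it in his own tubes at his chosen temperature.

Aerobic EMM checks the medium batch, while anaerobic yeast extract with supplements (YES) checks anaerobic competence. Persistent growth of *S. pombe* would suggest oxygen contamination. If the controls behave but anaerobic EMM fails, the tested replacements are YES and buffered, supplemented yeast nitrogen base.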